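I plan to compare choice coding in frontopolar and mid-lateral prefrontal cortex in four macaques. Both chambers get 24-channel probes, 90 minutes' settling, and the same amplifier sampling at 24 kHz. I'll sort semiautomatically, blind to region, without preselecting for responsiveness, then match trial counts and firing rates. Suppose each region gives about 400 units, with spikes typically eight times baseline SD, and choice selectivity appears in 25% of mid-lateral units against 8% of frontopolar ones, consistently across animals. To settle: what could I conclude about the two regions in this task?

Your percentages amount to about 100 selective units against 32, a gap of 17 points with a standard error of roughly 2.5, or somewhat more after allowing for shared sessions.

The main alternative is that poorer frontopolar isolation dilutes selectivity. To turn 25% into 8%, it would have to conceal at least two thirds of the selective units, which would take extensive merging or contamination. Spikes at eight times baseline SD in both regions sit well above a usual detection threshold of about four, and 24 kHz gives roughly 24 samples across a millisecond spike. Amplitude does not guarantee perfect isolation, but with identical hardware and blind sorting, so large a regional imbalance is implausible.

Drift or unequal statistical power could also hide tuning. However, both regions get the same generous settling time, trial counts and firing rates are matched, and the difference repeats across animals despite separate penetrations.

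You could conclude that single-unit choice selectivity is substantially more prevalent in the sampled mid-lateral cortex than in frontopolar cortex during this task. If your threshold is 0.05, the frontopolar 8% is only slightly above chance, so describe that coding as sparse or weak. This leaves open whether frontopolar cortex encodes other variables or contributes causally to choice.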